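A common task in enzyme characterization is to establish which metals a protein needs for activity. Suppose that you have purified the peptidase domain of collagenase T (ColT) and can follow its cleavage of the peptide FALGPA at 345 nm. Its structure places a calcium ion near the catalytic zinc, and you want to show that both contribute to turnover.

Remove the metals with EDTA, then restore them together. Although 1,10-phenanthroline seems gentler because it spares calcium, overnight exposure at 10 mM destroys about half the activity. Zinc, calcium and their combination all fail to bring it back.

Incubate the domain with 10 mM EDTA overnight at 4 °C, beside a mock. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2. Give portions of each preparation no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C. Assay in matching buffers and divide by the rate of the mock given both metals, since unsupplemented enzyme may itself be depleted.

Expect little from either metal alone and roughly a fourfold rise with both. Substantial activity survives chelation, so obtain your lowest baseline by including 1 mM EDTA in a separate assay.

This guidance covers the isolated domain, FALGPA and overnight treatment. Results differ between laboratories, so confirm recovery on a small portion first.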